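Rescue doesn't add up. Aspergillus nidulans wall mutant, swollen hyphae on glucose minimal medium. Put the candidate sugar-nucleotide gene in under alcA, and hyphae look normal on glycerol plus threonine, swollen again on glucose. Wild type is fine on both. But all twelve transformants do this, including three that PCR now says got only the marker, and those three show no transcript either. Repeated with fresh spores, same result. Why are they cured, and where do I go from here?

Most likely the medium is curing them. The three marker-only strains are effectively empty-vector controls, and they say the mutant doesn't need your gene on glycerol plus threonine. Slower growth may ease demand on the wall, or the change in carbon metabolism may bypass the defect. Your candidate is still untested, because glucose, where the phenotype shows, also represses alcA.

Less likely, the marker helps (particularly pyrG, which affects UDP-sugar supply), or your recipient stock carries a conditional suppressor.

Grow the untransformed recipient, an early mutant stock, a marker-only strain and wild type on glucose, glycerol, and glycerol plus threonine. Match supplements and temperature, and compare germlings of similar length, since slow growth can delay swelling.

- If both untransformed stocks look normal on glycerol plus threonine, it's the medium.
- If both stay swollen, suspect the marker or transformation.
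- If only the early stock swells, suspect a suppressor and restart from that stock.

Meanwhile, clone the gene with its own promoter (about 1 kb upstream) and terminator, and score rescue on glucose beside marker-only transformants. Sequence the mutant's copy too, if you haven't.

To use your existing strains, try 0.1% fructose plus threonine, provided the marker-only controls still swell on it. If the native gene fails to rescue despite being expressed, backcross and sequence pooled mutant progeny.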